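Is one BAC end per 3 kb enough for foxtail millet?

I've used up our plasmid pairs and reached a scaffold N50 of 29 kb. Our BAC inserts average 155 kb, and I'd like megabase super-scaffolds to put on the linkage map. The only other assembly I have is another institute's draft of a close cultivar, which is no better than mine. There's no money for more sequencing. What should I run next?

**Best answer:** The usual move is to feed the BAC pairs straight into a scaffolder. Unfortunately, yours leapfrog several scaffolds, creating overlapping chains padded with false gaps, and density won't rescue that.

Use the other cultivar first, provided the map supports collinearity. Being fragmented in different places, it spans many of your breaks. Find unique alignment anchors and connect scaffolds that sit consecutively on one of theirs, requiring two pieces of evidence. Borrow the layout without any bases. Then add BACs, and check that total span stays near the expected genome size.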